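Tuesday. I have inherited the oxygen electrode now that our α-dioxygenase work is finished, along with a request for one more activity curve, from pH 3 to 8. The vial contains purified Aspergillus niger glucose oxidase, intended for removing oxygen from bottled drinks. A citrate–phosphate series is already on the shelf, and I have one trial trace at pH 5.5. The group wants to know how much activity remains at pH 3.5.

A rushed curve would understate the best rates if I let the chamber run short of oxygen before fitting the slopes. That would flatten the peak and make pH 3.5 look better than it is, so I need true initial rates.

Do the buffers need changing too? With a purified α-dioxygenase they would. Phosphate and some sulfonate buffers can suppress those enzymes, and a mixture carries the inhibitor into every point, so I would compare acetate, Tris and glycine individually. But this vial is glucose oxidase, an unrelated flavoenzyme routinely assayed in phosphate and citrate–phosphate. The series on the shelf will do.

1. I will make the glucose stock today and leave it overnight so that its anomers equilibrate, since the enzyme uses the β form.

2. Tomorrow I will bring everything to 25 °C and calibrate the electrode with air-saturated water and a sulfite zero, rinsing well afterwards.

3. I will set up air-saturated mixtures containing 0.1 M glucose at half-unit pH intervals, checking the pH of each complete mixture.

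4. Using the trial trace as a guide, I will pick an enzyme dose that gives a comfortably measurable straight slope. Half the dose should give half the rate.

5. For each run I will record the baseline, add enzyme and fit the trace before about a tenth of the oxygen has gone. Then I will subtract the baseline drift.

6. I will run each pH three times in shuffled order, returning to pH 5.5 occasionally to see that the enzyme stock is holding up.

7. I will plot one curve with its scatter and divide the mean rate at pH 3.5 by the highest mean.

That fraction answers the group's question, and I will send it with the absolute rates and assay conditions.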